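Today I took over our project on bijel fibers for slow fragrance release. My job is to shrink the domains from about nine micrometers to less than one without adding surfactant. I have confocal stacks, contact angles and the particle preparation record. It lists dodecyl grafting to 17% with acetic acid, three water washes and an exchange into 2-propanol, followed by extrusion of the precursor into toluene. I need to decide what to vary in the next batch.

The usual first move would be to tune the silane dose by contact angle. That would miss particle ionization, which barely shifts the angle but can refine domains about tenfold, contrary to what electrostatic barriers suggest. These washes leave silica near pH 3, and the effect follows it into alcohol. I will therefore hold grafting steady, titrate the washed aqueous dispersion with 0.1 M NaOH, and only then exchange it into 2-propanol. I will try pH 7 first and pH 8 alongside, imaging full cross sections, because extra charge is not guaranteed to help.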